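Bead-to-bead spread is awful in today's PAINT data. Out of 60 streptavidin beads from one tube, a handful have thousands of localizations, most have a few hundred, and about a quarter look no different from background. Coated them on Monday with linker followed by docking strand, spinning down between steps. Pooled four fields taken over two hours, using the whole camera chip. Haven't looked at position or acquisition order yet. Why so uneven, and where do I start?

My best bet is uneven coating from clumping during the spins, but imaging differences could produce much of this spread, so start with the data you have. Plot localizations per bead against chip position and field order, then inspect the raw movies of the highest and lowest beads.

1. Uneven coating or aggregates are likely if rich and blank beads sit side by side. Beads trapped in a pellet see little DNA, while clumps counted as one bead give huge totals. Check their sizes in brightfield. Next time, fully resuspend after every spin, bath sonicate for about 30 seconds, and add the beads to the DNA while mixing. Use linker at around five times the stated binding capacity, include 0.05% Tween 20, and rotate for 30 to 60 minutes per step.

2. Uneven illumination shows up as counts and photons per localization falling toward the edges or one side. Dim events drop below the detection threshold, so use the evenly lit center of the chip.

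3. Changes over the two hours show up as differences between fields. Wider spots suggest focus drift, while fading suggests evaporation-related buffer changes or spent oxygen scavenger, if you use one. Seal the chamber, use focus lock and refresh the buffer. Also check that the movies are equally long.

4. Stuck imager or fluorescent debris could explain the highest beads, whose traces would show long continuous signals instead of repeated blinks. Link consecutive localizations and compare binding events per minute.

If the plots are ambiguous, move a blank bead to the center, refocus on it and image again. If it now blinks normally, the coating is fine. Give it about 30 minutes at 500 pM imager, because a 1 µm bead coated this way may have only hundreds of accessible sites even with excess linker, so weaker beads can look blank in short movies.

If it stays blank, hybridize a stably binding fluorescent complement to an aliquot and check it by widefield or flow cytometry, alongside uncoated beads. A broad spread there justifies recoating. If that persists, test the stock with fluorescent biotin, and change lots if it is uneven too.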